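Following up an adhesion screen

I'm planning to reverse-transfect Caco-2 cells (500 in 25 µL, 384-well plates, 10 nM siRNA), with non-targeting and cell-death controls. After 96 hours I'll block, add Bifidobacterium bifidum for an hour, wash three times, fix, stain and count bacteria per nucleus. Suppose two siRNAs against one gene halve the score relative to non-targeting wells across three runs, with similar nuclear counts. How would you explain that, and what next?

Let's follow a cell through the experiment. It settles among lipid complexes, takes up siRNA and divides a few times over four days. Transfection could slow its growth or change its surface, but the non-targeting cells get the same treatment. To explain our result, that stress would have to be much greater with both targeting sequences while leaving cell numbers unchanged. That is unlikely, and two independent sequences also argue against an off-target effect.

By 96 hours, we have perhaps 2,000 to 4,000 cells, probably in islands and not yet a mature, polarised epithelium. An arriving bacterium can land on a cell or on blocked plastic. Could the score reflect the available surface? Bacteria on plastic would distort a per-nucleus score if cell numbers differed, but ours are similar, so a common background would tend to shrink the effect. Reduced spreading would have to roughly halve the area per cell to explain it alone, which we would readily see in the existing images.

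The bacterium then spends an hour in oxygenated medium and goes through three washes. B. bifidum is an anaerobe, but attachment through existing surface molecules needs no growth, and the exposure is the same in all wells. Similar nuclear counts also argue against the washes selectively stripping off silenced cells.

Our likeliest explanation is therefore that the gene supports B. bifidum attachment to these Caco-2 cells, either through a surface molecule or by regulating one. Next, we check cell area and bacterial location in the images, confirm knockdown at 96 hours, and restore adhesion with an siRNA-resistant construct. If the product is on the surface, we try antibody blocking or competition with its soluble domain to test for direct binding. We then repeat the perturbation in differentiated monolayers before extending the finding to mature intestinal epithelium.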